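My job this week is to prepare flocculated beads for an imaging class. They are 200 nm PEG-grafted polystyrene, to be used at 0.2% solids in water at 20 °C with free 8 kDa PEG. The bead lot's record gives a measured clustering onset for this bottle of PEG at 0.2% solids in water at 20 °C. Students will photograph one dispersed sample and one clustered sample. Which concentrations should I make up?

Short PEG can catch people out when they guess its dose from a 100 kDa recipe, because it appears to need perhaps 40–50 times the mass. That would call for a broad search if the onset were unknown. Here it has already been measured with the same polymer, beads, solids content and temperature, so I can simply use the recorded value. It needs no multiplier. I'll make one tube well below that concentration and one comfortably above it, keep both at 20 °C, and look at them under the microscope before class.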